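Two vortices turn in a shallow well as concentrated acid and base trickle in from opposite sides. The surfactant being switched on and off seems responsible, but the feeds stir the well even when no surfactant can form, possibly because of their density.

Flies overproducing a protein in their clock cells may redistribute their activity between day and night. Unrelated proteins can have that effect too, perhaps by taxing the cells. In both cases, supplying something has consequences that get mistaken for its special function.

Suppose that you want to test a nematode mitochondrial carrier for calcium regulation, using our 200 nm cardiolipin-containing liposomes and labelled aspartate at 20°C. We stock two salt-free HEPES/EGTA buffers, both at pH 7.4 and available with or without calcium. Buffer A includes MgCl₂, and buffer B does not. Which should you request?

In B, the test substance is the only one of its kind, so generic effects will look specific. Like the feeds or the extra protein, calcium does something ordinary: it balances the lipids' negative charge. Without divalent ions, uptake can disappear at low salt, apparently as the liposomes destabilise, and its return with calcium would be misreported as regulation.

Request A, and have free magnesium set to about 1.5 mM in both versions, allowing for binding by EGTA. Include magnesium during reconstitution, gel filtration and washing. Please also bring a construct lacking the calcium sensor. If calcium stimulates it similarly, do not attribute the full carrier's response to that sensor.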